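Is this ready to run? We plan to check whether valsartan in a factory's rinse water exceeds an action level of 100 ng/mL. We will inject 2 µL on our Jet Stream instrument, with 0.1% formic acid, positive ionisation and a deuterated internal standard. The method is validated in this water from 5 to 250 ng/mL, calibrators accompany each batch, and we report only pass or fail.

You are using a general-purpose additive, and such defaults can cost a particular compound class much of its signal. Valsartan belongs to such a class. On this source, most sartans give roughly tenfold more [M+H]+ with 1 mM ammonium fluoride, for unknown reasons, although herbicide acids and perfluorinated acids in negative mode move by only 20–40%.

Forgone signal changes an answer, however, only when the concentration that matters becomes too faint to measure. Your action level is twenty times your lowest validated concentration. Calibrators and samples share the mobile phase, so the weaker response doesn't bias the result, and anything too dilute to quantify passes regardless. Larger peaks would give you the same passes and failures. Run the batch as written, with formic acid.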